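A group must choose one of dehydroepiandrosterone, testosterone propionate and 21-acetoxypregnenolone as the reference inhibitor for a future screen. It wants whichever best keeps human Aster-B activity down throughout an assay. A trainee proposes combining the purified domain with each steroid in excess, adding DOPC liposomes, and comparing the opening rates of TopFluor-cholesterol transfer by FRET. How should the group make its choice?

**1. Would the proposed rates identify the best reference?**

They would not do so reliably. With all three steroids, premixed Aster-B passes through a lag and then speeds up steeply. Raising the dose prolongs the lag. All three could therefore look like nearly complete blockers at the outset, although their sustained inhibition is partial. The group would be choosing on an effect that fades during the assay.

**2. How should the comparison be run?**

The essential change is to let each steroid spend two minutes with the liposomes and to introduce the protein last, which leaves little or no lag.

Start with donor and acceptor liposomes at 8 µM lipid apiece, the donors carrying 0.5% TopFluor-cholesterol and 0.5% rhodamine lipid. Set up several doses of each candidate, plus vehicle and protein-free controls, keeping solvent constant. After the two minutes, note the signal and add Aster-B to 125 nM. Measure sensitized rhodamine emission at ten-second intervals for ten minutes or more, carrying on while any reaction is stalled or accelerating. Every candidate needs the same addition order and lipid concentration.

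**3. How do the traces lead to a choice?**

Divide each by its signal before protein addition and check its shape from beginning to end. For curves that fall without delay, v is the initial slope less the matching protein-free slope, and inhibition equals 1 − v(compound)/v(vehicle). For a curve that still lags, list its steepest slope and its lag separately, timing the lag from protein addition to the point where the steepest tangent cuts the baseline.

Verify binding in a membrane-free assay such as competitive fluorescence polarization. Partial inhibition is no reason to reject a candidate, since even submicromolar binders can leave transfer running. The group should adopt the confirmed binder that gives the greatest sustained inhibition at matched doses with protein added last.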